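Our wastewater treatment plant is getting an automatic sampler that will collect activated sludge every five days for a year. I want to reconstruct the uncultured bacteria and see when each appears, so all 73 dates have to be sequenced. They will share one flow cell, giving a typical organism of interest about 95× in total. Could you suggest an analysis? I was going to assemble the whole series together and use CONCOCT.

At 1.3× per date, I would choose MetaGen, which models raw counts as a multinomial mixture. On simulated fixed budgets, CONCOCT worsens as sampling gets denser and shallower, possibly from poor handling of near-zero coverage or of extra dimensions. The mixture improves, likely because additional samples expose differences between species. Near 1×, expect a gap of about 0.2 or more in adjusted Rand index. CONCOCT would call for fewer, deeper dates, perhaps 10–20, which your question rules out.

Map every date separately to the joint assembly, supply the untransformed counts, choose the bin number with the lowest BIC, and place each contig in its highest-probability bin. Inspect for merged strains and for species that track each other proportionally all year.

Outcomes differ among laboratories, so before buying the flow cell, simulate sludge with realistic seasonal change. Share 95× among 5, 10, 20, 40 and 80 dates, with several seeds, and compare both binners' precision, recall and adjusted Rand index. If the mixture holds up at the dense end, use it on all 73.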